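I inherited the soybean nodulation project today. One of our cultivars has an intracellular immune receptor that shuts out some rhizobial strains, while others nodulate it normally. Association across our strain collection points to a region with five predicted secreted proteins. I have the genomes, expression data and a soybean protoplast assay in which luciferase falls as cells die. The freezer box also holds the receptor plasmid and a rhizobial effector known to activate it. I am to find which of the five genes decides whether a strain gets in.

My instinct is to pair each gene with the receptor and watch for death. But association only sees differences. If all the strains make that activating effector, the region could encode a suppressor that works only in the nodulating ones. With nothing to suppress, it would look inert. So the effector has to go in with the candidates on my first plate.

I will start by checking where the effector maps and whether its presence, sequence or expression follows exclusion. If it sits in the region and explains the pattern, suppression matters less. If nodulating strains express it intact, suppression becomes a serious possibility.

Next I need both alleles, from excluded and nodulating strains, of every gene with any protein or expression difference. Recognition is intracellular, so any signal peptides come off. I must confirm that receptor plus effector kills, using less receptor DNA if it kills alone. I will stay in soybean, since another species might lack signalling partners.

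Each preparation gets these wells, with effector dose fixed and neutral plasmid filling the gaps:

- Receptor alone gives my baseline, B.
- Receptor and effector give my death reference, D.
- Receptor and each allele test recognition.
- Receptor, effector and each allele give S.
- The same mixtures without receptor expose toxicity or reporter effects.

Within preparations, I will calculate rescue as (S − D)/(B − D). I am looking for even partial rescue by the nodulating allele, none by its counterpart, and no baseline shift from either. Receptor-dependent death from only the excluded strain's allele would mean ordinary recognition. Binding would settle neither case.

Then I will see whether the tested alleles predict nodulation across the collection, marking other variants as untested and limiting my claim to this host background. The precedent comes from pathogens and does not establish that mutualists do this, so both explanations get their wells.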